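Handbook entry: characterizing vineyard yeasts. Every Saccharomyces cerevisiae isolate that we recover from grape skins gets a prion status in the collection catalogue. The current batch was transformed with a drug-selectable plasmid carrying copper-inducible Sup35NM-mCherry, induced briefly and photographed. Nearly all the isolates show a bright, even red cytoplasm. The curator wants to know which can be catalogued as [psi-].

The tag is mCherry, and with that tag even known [PSI+] strains usually look diffuse. Cleavage probably releases fluorescent fragments that cannot enter aggregates, although this mechanism is unproven.

1. Catalogue the diffuse isolates as undetermined, because these photographs fit either status.
2. Retest with Sup35NM-GFP, or Sup35NM-TagRFP-T if red is required. Both reveal aggregates that the mCherry fusion misses.
3. Induce known [PSI+] and [psi-][pin-] strains beside the isolates, all with the same plasmid and 50 µM copper sulfate. Use the shortest induction that gives clear foci in the positive. If it stays diffuse, accept no negatives, since the assay has missed a prion known to be present.
4. Compare each isolate's fraction of cells with foci against both controls. Tally rings and rods separately, because they suggest new aggregation in [psi-][PIN+] cells.
5. Confirm by testing for SDS-resistant Sup35 with semi-denaturing agarose electrophoresis. This suits wild isolates because it needs no nonsense marker.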